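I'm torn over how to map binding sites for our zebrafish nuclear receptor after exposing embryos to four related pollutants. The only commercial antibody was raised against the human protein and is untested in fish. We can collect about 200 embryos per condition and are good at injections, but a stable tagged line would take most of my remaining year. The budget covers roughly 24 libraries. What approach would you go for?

I'd inject mRNA encoding a tagged receptor and do CUT&RUN against the tag. It uses your injection skills and suits 200 embryos, provided you can expose and collect by about 24 to 36 hours, before expression fades.

1. Make N-terminal and C-terminal 3xHA versions with short flexible linkers. I'd favour the N-terminal one, because the C-terminus lies near the helix that responds to ligand.
2. Compare them with untagged receptor in a reporter assay, using dose curves for all four pollutants and a known agonist if available. A tag can spare one ligand's response and weaken another's, which would look like pollutant-specific biology.
3. Titrate roughly 10, 30 and 100 pg of mRNA at the one-cell stage. Take the lowest dose giving detectable nuclear protein and normal development, since overexpression adds spurious sites.
4. Pilot with about 100,000 to 500,000 dissociated cells per reaction. Spend two libraries on treated embryos, one tagged and one injected with untagged receptor, both using anti-HA, and look for known targets and the expected motif.
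5. Run vehicle and four pollutants on three independent clutches, splitting each injected clutch across treatments. A two to four hour exposure is a reasonable start for direct effects. Those 15 libraries, one untagged control per clutch and the pilot total 20, leaving four for repeats.

Save some embryos from every group for RT-qPCR, so you can confirm that the exposure worked before paying for sequencing. Check key target genes in uninjected embryos too.

If the pilot is weak, try light fixation, then anti-HA ChIP with pooled collections. For later stages, I'd use Tol2 expression in injected embryos and accept the mosaicism, or ATAC-seq if indirect evidence of binding would do.

The human antibody deserves a week's testing alongside the cloning if its immunogen is well conserved. If it enriches known targets and that signal disappears in crispants, switch to it, because you would then be mapping the endogenous receptor.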